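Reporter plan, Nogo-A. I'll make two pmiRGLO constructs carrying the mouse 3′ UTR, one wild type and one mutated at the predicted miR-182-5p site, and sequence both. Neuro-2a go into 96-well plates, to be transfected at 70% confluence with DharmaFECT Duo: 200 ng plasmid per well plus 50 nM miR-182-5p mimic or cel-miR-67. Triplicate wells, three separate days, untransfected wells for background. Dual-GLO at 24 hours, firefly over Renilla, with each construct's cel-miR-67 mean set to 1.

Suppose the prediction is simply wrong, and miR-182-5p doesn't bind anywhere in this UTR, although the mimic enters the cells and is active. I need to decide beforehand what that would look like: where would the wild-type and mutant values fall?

With no binding, both constructs should come out at about 1 with miR-182-5p, the same as their cel-miR-67 controls. The mutation removes a site that was never used, so there is no repression to relieve. Any baseline difference between the plasmids disappears when each is normalized to its own control.

Could the mimic move the ratio without touching the insert? General effects on viability, transfection or translation should largely cancel, because firefly and Renilla are on the same plasmid, and cel-miR-67 matches the RNA load. A shift would need a selective effect on one luciferase transcript or its promoter. That is possible, but seed matches in coding sequence are usually weak, and I have no particular reason to expect a substantial promoter effect by 24 hours. More importantly, the two constructs are identical apart from a few bases in the predicted site. Any backbone effect would move both together and could not produce wild-type repression that the mutation rescues, which is my criterion for targeting.

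So the simple expectation holds. If the prediction is wrong, wild type and mutant will both fall near 1.0, with day-to-day scatter of roughly 10–20% and no consistent gap between them. I'll average the triplicates, treat the three days as the replicates, and compare the mimic's effect between constructs. Overlapping values near 1 will be recorded as no evidence of targeting through this UTR.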